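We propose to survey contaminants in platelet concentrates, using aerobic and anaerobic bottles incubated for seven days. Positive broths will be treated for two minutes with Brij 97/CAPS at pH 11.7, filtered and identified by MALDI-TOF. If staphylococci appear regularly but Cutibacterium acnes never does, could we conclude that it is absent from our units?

Review. The organisms must outlast a step designed to destroy their surroundings, and such steps can remove more than intended. In serum-free heart cultures, the harvesting enzyme probably strips the dish's coating, making productive tissue look exhausted. Here, a destructive buffer could make contaminated units look free of one species.

With blood cultures, this preparation can prevent identification of thick-walled C. acnes, and often of Neisseria meningitidis, reportedly by lysing them before filtration. Findings vary between laboratories, and for platelets this is only a suspicion. Since wall type is a poor guide, seed platelet-containing bottles with each target species, including Escherichia coli as a positive control. Base any claim of absence on anaerobic subculture of untreated broth.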